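**Finishing sonicated extracts**

A step that is driven beyond its optimum returns less product, and can change what the rest of a protocol needs.

When bacteria deliver an editing plasmid by mating, surplus donors can reduce the number of edited recipients, because repeated mating kills them. A gene that blocks further mating protects the recipients, and matters most when donors are plentiful.

In subtractive hybridization, which enriches sequences that distinguish two samples, a long first annealing depletes the single strands needed for the second. The library can fail unless extra polyethylene glycol restarts the pairing. Both methods have a corrective measure whose value depends on how hard another step is pushed.

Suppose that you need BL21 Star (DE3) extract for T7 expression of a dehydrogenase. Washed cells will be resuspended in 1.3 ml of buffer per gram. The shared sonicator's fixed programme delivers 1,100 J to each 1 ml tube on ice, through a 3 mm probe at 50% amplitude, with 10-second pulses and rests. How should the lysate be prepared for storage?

Sonication corresponds to the donor excess or the long annealing, and 1,100 J/ml is about twice the optimum. Freezing this extract immediately would cost enzyme yield.

The corrective measure here is run-off, a warm incubation after clarification. Unlike the exclusion gene, it acts after the harm, and its mechanism is unproven. BL21 Star does well without it at optimal energy, but benefits after over-sonication, even with a T7 template. Recovery may be incomplete.

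1. Record joules per millilitre for every batch.
2. Add DTT to 3 mM, and clarify at 12,000 × g for 10 minutes at 4°C.
3. With the fixed programme, hold the supernatant at 37°C for one hour.
4. Repeat the spin, and flash-freeze aliquots of the new supernatant.
5. If the programme can be reset to about 540 J/ml, prefer that, and freeze directly after step 2.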